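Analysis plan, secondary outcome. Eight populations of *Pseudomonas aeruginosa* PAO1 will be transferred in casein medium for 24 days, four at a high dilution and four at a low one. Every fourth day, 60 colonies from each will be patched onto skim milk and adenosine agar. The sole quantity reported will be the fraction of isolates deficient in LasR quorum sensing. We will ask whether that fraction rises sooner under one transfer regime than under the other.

A hasty summary would go wrong if it subtracted the deficient fraction from one and called the remainder cooperators. PAO1 passaged on casein gives rise to rpoS mutants that pass both plates, although they grow poorly alone and outgrow cooperators when rare. A count of cooperators therefore needs an additional plate, with N-acetyl-L-glutamate as the only nitrogen source, to pick them out.

Our outcome, however, is the LasR-deficient fraction alone. Isolates without LasR function fail on both milk and adenosine, and losing only RpoS changes neither result. An rpoS mutant with working LasR belongs in our denominator and outside our numerator, which is where the two plates put it. The analysis will run as follows.

1. Colonies will be picked from nonselective agar without regard to size or appearance, so that they represent the population.

2. Each will be patched onto both media, with ancestral PAO1 and a lasR null mutant on every plate. A plate will be repeated if its controls cannot be told apart.

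3. An isolate will be scored as deficient if it lacks a normal halo and fails to grow on adenosine. Isolates failing only one test will be restreaked and retested, then listed separately if the results still disagree.

4. For each population and day, we will divide the number of deficient isolates by the total scored and give a binomial confidence interval. Isolates passing both tests will be labelled "LasR-positive".

5. We will plot all eight trajectories and compare the first sampling day on which each exceeds 10%, treating the population as the unit of replication. Any that never cross that threshold will be reported as such.

Finding the rpoS mutants would alter none of these values, so we will score the experiment on milk and adenosine as planned.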